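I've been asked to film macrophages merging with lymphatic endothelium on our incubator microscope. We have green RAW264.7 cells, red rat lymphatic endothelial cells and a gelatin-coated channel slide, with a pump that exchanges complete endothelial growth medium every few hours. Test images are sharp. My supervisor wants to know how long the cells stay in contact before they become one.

That pump would keep supplying serum, which can nearly abolish fusion between these cells and leave me little to film. I'll allow overnight attachment in 5% FBS, rinse three times with calcium- and magnesium-free DPBS, then fill the slide, tubing and reservoir with low-glucose DMEM plus 1% BSA, omitting serum and growth factors. I'll record for five days, exchanging some medium if it acidifies, and score only cytoplasmic mixing with intact nuclei. Complete endothelial medium probably suppresses fusion too, but that is untested, so it gets a separate comparison channel.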